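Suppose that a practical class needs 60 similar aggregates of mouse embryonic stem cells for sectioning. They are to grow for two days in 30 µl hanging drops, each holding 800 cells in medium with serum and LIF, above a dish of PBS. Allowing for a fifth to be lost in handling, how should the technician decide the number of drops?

Evaporation is the familiar worry, but the PBS reservoir keeps the air around the drops humid. What remains is to convert a number of containers into a number of objects. Such a conversion becomes unsafe when it is borrowed from a protocol with a different medium or vessel. In serum-free N2B27, for example, drops of this cell number typically produce several aggregates of unequal size, so counting one apiece understates yield and overstates uniformity.

These drops contain serum and LIF, which are the very conditions in which one aggregate per drop holds. Both medium and vessel match, and the ordinary calculation applies. The technician should divide the 60 aggregates required by the expected recovery of 0.8, hang 75 drops, and harvest after two days.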